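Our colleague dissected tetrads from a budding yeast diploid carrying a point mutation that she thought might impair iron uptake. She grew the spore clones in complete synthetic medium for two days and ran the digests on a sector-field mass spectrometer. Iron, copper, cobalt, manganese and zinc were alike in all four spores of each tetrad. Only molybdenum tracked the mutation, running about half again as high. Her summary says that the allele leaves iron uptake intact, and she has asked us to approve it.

That conclusion is premature. In well-supplied yeast, faulty high-affinity iron uptake can raise molybdenum while those five metals stay unchanged. She should first suspect iron deficiency, possibly from poor copper supply, with mitochondrial dysfunction as the main alternative. Evidence for this pattern is thin and confined to synthetic medium, so she should confirm it with fet3Δ grown alongside. Uptake mutants sometimes do lose iron or copper, so high Mo, low Fe or low Cu should each count. Next she should test growth under iron chelation, rescue by iron or copper, and respiration on glycerol.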